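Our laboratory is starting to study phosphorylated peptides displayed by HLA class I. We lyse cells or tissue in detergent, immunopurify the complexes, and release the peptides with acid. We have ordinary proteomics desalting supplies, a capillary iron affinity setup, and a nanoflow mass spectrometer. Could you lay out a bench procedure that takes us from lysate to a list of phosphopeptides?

The most important choice is to clean the peptides by hydrophilic interaction chromatography (HILIC). Conventional C18 desalting can discard hydrophilic peptides yet carry forward polymers and detergents that suppress ionization.

1. Include 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, because co-purifying DNA can obstruct the capillary. Avoid EDTA, which ties up magnesium. Existing dried eluates can receive 5 U in 100 µL of 20 mM Tris, pH 8, with 2 mM MgCl₂ for an hour at 37 °C, although histones may remain.

2. Add phosphopeptide standards to the released peptides to track recovery and esterification, and dry the mixture.

3. Plug a pipette tip with glass fiber and pack 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) at 350 × g.

4. Make a binding solution of 90% acetonitrile and 20 mM ammonium formate, pH 3. Pass through 100 µL each of 0.5% formic acid, binding solution, 200 mM ammonium formate, and water, followed by two rounds of binding solution.

5. Take up the sample in 10 µL of 200 mM ammonium formate before adding 90 µL of acetonitrile. Load it and wash with 100 µL of binding solution.

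6. Collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would bring proteins off too.

7. Evaporate, then evaporate twice from methanol. Working in a fume hood, add 80 µL of anhydrous 3 M methanolic HCl for 15 minutes, dry, and repeat. This caps nearly all the carboxylates that would compete for iron. Longer incubation adds side products.

8. Inspect an unenriched aliquot for polymer ladders, β2-microglobulin, and peptide abundance to judge how much to enrich.

9. Load onto Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Wash, elute, and acquire spectra as your setup requires, then search with +14.0157 Da on Asp, Glu, and C-termini, allowing variable phosphorylation.

Support for this cleanup is unreplicated and concerns total HLA peptides. Cleaner samples, or C18 run with trifluoroacetic acid, may show less difference, so split an early preparation between the two.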